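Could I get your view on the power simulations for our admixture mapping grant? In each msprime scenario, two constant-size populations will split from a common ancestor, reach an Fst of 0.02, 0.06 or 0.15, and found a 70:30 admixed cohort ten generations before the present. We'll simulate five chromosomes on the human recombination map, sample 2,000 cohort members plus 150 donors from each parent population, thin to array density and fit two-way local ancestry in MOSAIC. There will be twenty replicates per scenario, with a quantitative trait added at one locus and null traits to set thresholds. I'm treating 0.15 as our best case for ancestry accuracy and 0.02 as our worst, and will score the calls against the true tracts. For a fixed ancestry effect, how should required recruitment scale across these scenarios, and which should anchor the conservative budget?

Required recruitment should scale approximately as 1/r², where r² is the squared correlation between inferred and true ancestry dosage at the locus. True dosage has variance near 0.42 in every scenario, and ten generations gives the same tract lengths, so with a fixed effect per ancestry copy, Fst acts mainly through calling accuracy. Purely for illustration, r² values of 0.95, 0.85 and 0.60 would require 1.05, 1.18 and 1.67 times the sample needed with perfect calls.

Your ordering is probably right. MOSAIC relies on haplotype sharing, so population size and marker selection matter alongside Fst, but your donors come from the true parent populations and your tracts span many array markers. I see little reason for a reversal, and scoring against true tracts would expose one. A much steeper penalty would appear if you fixed a causal allele's effect, because the ancestry signal then shrinks with the parental frequency difference. Your fixed ancestry effect avoids that, although it implies a larger allelic effect at low Fst.

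The more credible risk is an optimistic conversion from accuracy to recruitment. Null traits on five chromosomes give a five-chromosome threshold, which is too lenient for a whole-genome scan and could understate recruitment by roughly 10 to 20%, depending on their lengths. Twenty replicates should estimate r² well, but twenty detection outcomes would leave power near 80% with a standard error of about nine percentage points.

Run the simulations as designed, extend the null threshold to the full autosomal map length, and calculate recruitment from measured r² instead of counting detections. For 80% power, N is approximately (z + 0.84)²/(0.42β²r²), where z is that genome-wide threshold and β is the effect per ancestry copy in residual standard deviations. Anchor the budget on the scenario with the lowest measured r², which I expect to be Fst 0.02.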